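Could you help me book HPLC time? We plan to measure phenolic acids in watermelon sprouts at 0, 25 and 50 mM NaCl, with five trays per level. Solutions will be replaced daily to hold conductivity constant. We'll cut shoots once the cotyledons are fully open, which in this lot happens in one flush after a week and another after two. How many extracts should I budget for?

Salt building up through evaporation would be most people's concern, but your daily replacement covers that. The number depends instead on whether a tray is one population or two. An average across unlike parts records only their net change, so a gain in one can vanish against a loss in another. Microscopists meet this in fly cells, where an enzyme repeatedly gathers in one patch at the expense of its surroundings, while the mean over the whole surface barely moves.

Your flushes could behave like the patch and its surroundings, leaving you to conclude that salt does little. In melon, sprouts reaching the same stage a week apart can differ in phenolic composition more than your range of salt makes them differ, and can respond differently too. Salt can also push more sprouts into the late flush, which shifts a blend even if neither flush changes chemically. For watermelon this is only a suspicion, but blending would destroy your means of checking it.

Budget for thirty extracts, plus standards and blanks: three levels, five trays and two flushes. Germinate about 200 seeds first to set the harvest windows, and sow enough for the smaller flush to yield 0.1 g of dry tissue per tray. Freeze-dry and weigh each flush on its own. For every compound, fit salt, flush and their interaction, with tray as a random effect, since you still have only five independent replicates per level. Report the salt effect within each flush, alongside that flush's share of dry mass.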